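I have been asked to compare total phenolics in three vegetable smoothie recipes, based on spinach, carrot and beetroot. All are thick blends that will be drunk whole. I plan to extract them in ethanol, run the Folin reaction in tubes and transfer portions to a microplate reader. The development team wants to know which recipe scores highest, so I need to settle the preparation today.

My instinct is to clear the extracts straight away. Yet in cloudy sea buckthorn juice, filtering or spinning hard before the reaction reads about a fifth to a third lower than filtering last. Vegetables may behave differently, but an uneven gap could reorder my recipes. I'll split each extract and run triplicates, using 0.22 μm nylon before the reaction for one portion and just before plating for the other, with matching standards and blanks. That tests whether order matters, without telling me which value is truer. If corrected values agree, I'll take the quicker route. If early clearing reads lower, I'll filter last throughout.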